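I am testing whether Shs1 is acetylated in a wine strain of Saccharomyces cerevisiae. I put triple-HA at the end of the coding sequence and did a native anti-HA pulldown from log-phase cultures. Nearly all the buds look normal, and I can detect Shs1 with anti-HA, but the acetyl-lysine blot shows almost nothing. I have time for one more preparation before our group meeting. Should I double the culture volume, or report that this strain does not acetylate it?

Use that preparation to pull down Cdc11-GFP from cells whose Shs1 has no tag. C-terminal GFP strongly reduces detectable Shs1 acetylation, and triple-HA appears to do so despite being only 3 kDa. Normal buds do not exclude this, and more culture would only supply more of the same suspect protein.

Tag Cdc11 in the parental wine strain, capture the septins natively, and wash in 300 mM sodium acetate with 0.5% NP-40. Share the eluate between a silver stain and blots, using 7.5% gels and checking that Shs1 separates from Cdc3. Probe with two independent acetyl-lysine antibodies if you can, and express the native Shs1 signal relative to the Shs1 recovered. A blank Cdc11-GFP band settles nothing. Verify the Shs1 band by mass spectrometry, or later by its absence from a deletion strain.

For now, report the question as open. The evidence on HA is unquantified, and poor recovery may contribute, so run any leftover HA eluate alongside and compare signal per unit of Shs1.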